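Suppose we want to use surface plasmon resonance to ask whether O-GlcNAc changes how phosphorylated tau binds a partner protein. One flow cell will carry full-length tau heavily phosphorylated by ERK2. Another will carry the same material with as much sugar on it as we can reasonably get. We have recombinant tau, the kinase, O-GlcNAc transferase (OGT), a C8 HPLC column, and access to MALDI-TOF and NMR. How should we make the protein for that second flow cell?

Put the sugar on, enrich, and only then add phosphate. What matters most is that the protein meets the column before it meets the kinase.

OGT never finishes the job, so we need the column to collect the sugar-rich molecules. You might like to start with ERK2, since heavy phosphorylation raises glycosylation about 1.4-fold. But while C8 enriches unphosphorylated glycosylated tau, phosphorylated tau shows no enrichment that MALDI-TOF can detect. The evidence there is limited, and we don't know whether separation fails or the varying phosphate masses merely conceal it.

So, incubate 0.83 mM tau with 10 µM OGT and 10 mM UDP-GlcNAc for three days at pH 7.6 and 31°C. Heat at 75°C, spin, and run the supernatant on C8, using 21.5–41% acetonitrile in 0.1% TFA over 25 minutes. Check that sugar varies across the peak by click labeling and by mass, at 203 Da per GlcNAc. Pool the richest fractions. Lyophilize and desalt the poor ones, then glycosylate and fractionate them again. Two rounds leave about a third of your tau, averaging two sugars each, with S400 roughly 60% occupied.

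Now treat that pool, at 100 µM, with activated ERK2 and Mg-ATP for five hours at 37°C. Heat, spin, desalt and lyophilize. Phosphorylate sugar-free tau alongside it, and compare phosphate counts, at 80 Da each, and NMR site occupancies.

Will our flow cells be comparable? Near saturation, both proteins carry about 17–19 phosphates, although a serine holding sugar cannot accept one. ERK2 fills nearby S404 either way. Brain extract would phosphorylate it nearly a third less, which is why we check sites as well as totals.

These figures belong to full-length S262A tau in vitro. For another construct, first glycosylate phosphorylated and unphosphorylated portions identically, fractionate, and compare by click labeling. Unless that pilot points elsewhere, make our chip protein sugar first.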